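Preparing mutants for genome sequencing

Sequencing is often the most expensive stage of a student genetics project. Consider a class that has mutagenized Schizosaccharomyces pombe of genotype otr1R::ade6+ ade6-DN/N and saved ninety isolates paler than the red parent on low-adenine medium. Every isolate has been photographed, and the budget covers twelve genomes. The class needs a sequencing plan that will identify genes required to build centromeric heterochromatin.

The genes found depend on the isolates submitted. Grow the candidates beside clr4∆ carrying ade6-DN/N, and sequence twelve that share its color. Complete loss of H3K9 methylation looks distinctly pink with this endogenous allele, although it looks nearly white with ade6-m210. Choosing the twelve palest could spend the budget on chaperone mutants, transcription mutants or cells unable to make pigment, since additional whiteness does not indicate additional heterochromatin loss. Findings differ among laboratories, so confirm the control's shade on your own medium before preparing DNA.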